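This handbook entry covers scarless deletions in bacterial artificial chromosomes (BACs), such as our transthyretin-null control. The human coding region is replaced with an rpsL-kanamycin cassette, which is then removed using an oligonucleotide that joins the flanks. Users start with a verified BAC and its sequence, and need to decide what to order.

1. At transthyretin, point the cassette against the gene, because same-direction insertion has failed there and reversal works. Even a temporary cassette with its own promoter can affect BAC stability in E. coli.
2. At untested loci, build both orientations, because the evidence comes from one locus. Swapping the primers' cassette-binding segments, while keeping their homology arms, flips the insert.
3. Before removing the cassette, retransform and regrow junction-verified clones. Keep those retaining the expected digest and streptomycin sensitivity, since kanamycin resistance alone does not establish an intact intermediate.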